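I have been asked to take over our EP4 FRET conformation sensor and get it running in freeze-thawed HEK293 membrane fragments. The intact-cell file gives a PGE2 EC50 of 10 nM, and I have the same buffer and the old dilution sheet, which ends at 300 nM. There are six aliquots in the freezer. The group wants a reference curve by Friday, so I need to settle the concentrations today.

My first thought was to reuse the sheet, since this sensor has no amplification to lose. But prostanoid receptors often lose affinity itself when cells are broken, and keeping the buffer will not protect me. I should budget for an EC50 about 10 to 30 times higher, or 100 to 300 nM. My old top dose might deliver only half the maximum, and I would be calling that 100%.

I will make 3, 10, 30, 100, 300, 1,000, 3,000 and 10,000 nM, provided everything stays dissolved.

I can spare one aliquot to try 100 nM followed by a saturating dose. Dividing the first response by the second gives f, and with a Hill slope of one, EC50 = 100 nM × (1 − f)/f. I will recentre on that estimate.

The expected shift rests on one laboratory's work, and results elsewhere are mixed, so I need to see whether it happens here. Intact cells go on the rig the same day, and I will normalize only once both curves have levelled off.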